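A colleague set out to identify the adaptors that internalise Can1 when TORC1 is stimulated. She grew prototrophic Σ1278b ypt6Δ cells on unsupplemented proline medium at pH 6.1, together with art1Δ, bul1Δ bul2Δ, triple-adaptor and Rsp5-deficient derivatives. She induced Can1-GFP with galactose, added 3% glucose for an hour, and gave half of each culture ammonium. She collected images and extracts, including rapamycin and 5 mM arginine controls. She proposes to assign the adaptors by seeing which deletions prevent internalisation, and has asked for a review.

The stimulus given to these proline cultures was ammonium. Proline causes false negatives when the stimulus is cycloheximide, which, on limited evidence, can then internalise Can1 without Art1 or Bul1/2. She used no cycloheximide, and ammonium-induced endocytosis depends on Bul1/2, so her straightforward comparison is sound. Her ypt6Δ background keeps internalised Can1 from returning to the surface, and her medium contains no Can1 substrates to engage Art1.

She should analyse the material she already has.

1. She should outline each cell with two concentric ellipses, the larger including the plasma membrane and the smaller lying just within it.
2. She should divide the mean intensity of the membrane band by that of the interior. This ratio declines as Can1 moves into the cell.
3. She should compare ammonium-treated and untreated cells of each genotype. The ypt6Δ parent is the reference for a full response, and the Rsp5-deficient strain shows what a blocked response looks like.
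4. She should read a lost response as a requirement for the deleted adaptors. The expectation is that art1Δ will resemble the parent, while both strains lacking Bul1 and Bul2 will retain Can1 at the surface.
5. She should blot the extracts for faint, slower-running ubiquitin conjugates and see whether the same deletions remove them. An Npr1 mobility shift that is absent with rapamycin will confirm that TORC1 was stimulated.
6. She should score the arginine controls to confirm that the Art1 route works in her cells, so that a lack of effect from deleting ART1 is meaningful.

There is no reason to change the growth medium or redesign the experiment. She can report the outcome as the adaptor requirement for ammonium-induced Can1 endocytosis in proline-grown, recycling-defective Σ1278b cells.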